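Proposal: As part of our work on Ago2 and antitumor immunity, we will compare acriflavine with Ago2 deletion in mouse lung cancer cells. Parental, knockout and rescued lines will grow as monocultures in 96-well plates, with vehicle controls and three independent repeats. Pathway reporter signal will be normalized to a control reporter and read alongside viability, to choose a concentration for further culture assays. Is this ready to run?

Review: Substituting a compound for a deletion can mislead when the compound also reaches other cells that shape the outcome. In mice, acriflavine can match the knockout's growth effect and pass reporter, knockout, rescue and weight controls while halving the leukocytes that deletion triples. It can also dispense with the adaptive immunity that deletion needs. The cause is unresolved and labs differ, so anyone making that substitution in animals should check it.

Such a divergence requires an immune compartment. These wells contain only cancer cells, so drug and deletion act on the same population, and the chosen concentration is for culture use. The controls suit that purpose. Run the plates as written.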